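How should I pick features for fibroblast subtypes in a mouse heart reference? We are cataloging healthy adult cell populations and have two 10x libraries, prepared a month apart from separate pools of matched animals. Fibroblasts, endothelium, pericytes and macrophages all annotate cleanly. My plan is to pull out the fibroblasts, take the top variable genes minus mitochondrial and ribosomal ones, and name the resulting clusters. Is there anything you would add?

Add Cmss1, Cdk8, Gm42418 and Malat1 to the genes you withhold from PCA, leaving their counts intact. The first two pass standard filters but sometimes run high throughout a library, so you could end up naming a batch as a subtype.

To catch others, contrast your two preparations within each annotated population before extracting fibroblasts. Withhold genes changing more than twofold in the same direction in every population, unless they form a recognizable biological program. Support for the named genes is observational, so compare clusters with and without them.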